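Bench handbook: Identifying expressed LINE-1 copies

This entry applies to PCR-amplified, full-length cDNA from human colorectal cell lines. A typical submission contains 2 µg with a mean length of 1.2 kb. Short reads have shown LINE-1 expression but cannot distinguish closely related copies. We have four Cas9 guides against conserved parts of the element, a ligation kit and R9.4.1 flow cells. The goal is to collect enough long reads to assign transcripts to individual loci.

The essential addition to the genomic procedure is blocking existing 3′ ends. Phosphatase leaves their hydroxyls available, and they probably join the adapter's phosphorylated strand while the motor-bearing strand stays unligated. These products survive washing and can leave over half the pores showing adapter.

1. Estimate the burden as picomoles of ends ≈ 3 × micrograms ÷ mean kilobases. A typical submission has 5 pmol, twenty-five times as much as an equal mass of 30 kb DNA.
2. Combine 2 µg of cDNA, 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer. Hold at 37 °C for two hours. The added nucleotide lacks a 3′ hydroxyl, preventing tailing and ligation there.
3. Heat at 75 °C for 20 minutes and bead-purify, so that later cuts escape blocking.
4. Remove 5′ phosphates with heat-labile phosphatase for 30 minutes at 37 °C. Inactivate for five minutes at 80 °C.
5. Create fresh, ligatable target ends with 10 pmol of Cas9-guide complex for 15 minutes at 37 °C.
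6. Apply thermolabile protease for 10 minutes at 56 °C, then inactivate for 15 minutes at 70 °C, adjusting for your enzyme. Bound Cas9 hides one side of each cut, and removing it raises yield roughly fourfold.
7. Add dA tails and ligate adapters. Remove free adapter with 0.4× beads and Short Fragment Buffer.
8. Watch the first half hour of sequencing. Lingering adapter signal points to incomplete blocking, while mostly vacant pores point to scarce adapted target.
9. Verify that reads leave each cut site in both directions. A strong PAM-side excess suggests that Cas9 remained bound.

Support for this procedure is limited to abundant human repeats on R9.4.1. Run a pilot before using newer chemistry or a small gene panel.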